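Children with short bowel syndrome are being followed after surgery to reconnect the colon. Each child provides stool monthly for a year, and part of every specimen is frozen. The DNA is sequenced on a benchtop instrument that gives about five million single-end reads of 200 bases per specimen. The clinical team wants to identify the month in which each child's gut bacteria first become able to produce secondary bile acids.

**1. Which gene should date the arrival of this ability, and why?**

Use baiE, with baiG or baiI as supporting evidence. Waiting until most bai genes appear sounds cautious, but it can place the date far too early. Short bowel stool can contain baiA, baiB, baiCD, baiF and baiH while holding almost no secondary bile acids. Homologs in other bacteria are the probable cause, so seeing all five month after month adds little assurance.

**2. How do you turn the reads into monthly calls?**

Assemble references for the eight Bai proteins from Clostridium scindens, Dorea sp. AM58-8, Eubacterium sp. c-25 and uncultured Oscillospiraceae (CAG:103, UBA11811), plus decoy homologs. A child colonized by a divergent producer could otherwise look negative all year. Dropping the identity cutoff instead may pick up baiE-like genes unconnected to a complete operon.

Start with 80% identity across 30 residues and two independent reads per gene. Lay out genes against specimens, and note which remain common when the others vanish, since these should not drive the call.

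Score baiE with baiG or baiI as positive, verifying that the five common genes are also present. Score the absence of all three as negative. Label the remainder uncertain and review their alignments. If every month needs a yes or no, follow baiE, because real producers can lack either supporting gene.

**3. How far can you trust the first positive month?**

It marks first detection, which may follow colonization. For single-end data, expected fragments are about reads × carrier abundance × gene length / genome length. Here, a 500 bp gene in a 3.5 Mb genome at 0.1% abundance gives about 0.7 fragments, so earlier negatives may need deeper sequencing.

The rule itself also lacks independent validation. Measure bile acids around some transitions and wherever baiE stands unsupported. Look for a shift from mostly primary acids to substantial deoxycholic and lithocholic acids, and adjust the thresholds accordingly.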